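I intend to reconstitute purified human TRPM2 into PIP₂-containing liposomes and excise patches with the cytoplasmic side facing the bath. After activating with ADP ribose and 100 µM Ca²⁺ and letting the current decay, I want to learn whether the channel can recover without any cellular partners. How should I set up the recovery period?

Your test depends on taking a ligand away completely, and a pure system doesn't guarantee that. A conformation with very high affinity can stay loaded from unintended sources, making a ligand's effect look built in. Recombinant human UDP-glucose dehydrogenase looks pure on a gel, yet starts slowly because it retains an inhibitor from its bacterial host.

For you, the source would be Ca²⁺ contaminating the salts, of which 1 mM EGTA leaves about 1 nM free. If that holds the channels inactivated, you'd wrongly infer a missing partner.

In cell-derived patches, human TRPM2 appears to trap Ca²⁺ at that level, and recovers partly only when it is lowered further, to low picomolar levels. I'd suspect the same in liposomes, but check it. Prepare 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, pH 7.1, containing no Mg²⁺ or ADP ribose. Give one patch equal washes of a few minutes, first EGTA and then CDTA, each followed by a 1–2 s agonist pulse. Even a partial return after CDTA would indicate recovery without partners.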